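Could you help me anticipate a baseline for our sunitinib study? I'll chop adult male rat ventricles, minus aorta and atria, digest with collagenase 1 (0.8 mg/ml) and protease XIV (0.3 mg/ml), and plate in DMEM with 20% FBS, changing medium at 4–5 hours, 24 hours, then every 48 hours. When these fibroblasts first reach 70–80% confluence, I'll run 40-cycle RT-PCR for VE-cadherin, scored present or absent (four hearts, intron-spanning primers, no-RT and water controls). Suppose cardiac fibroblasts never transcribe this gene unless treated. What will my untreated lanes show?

Imagine that the study ends with an uninterpretable gel, although the water and no-RT lanes are clean. Those controls and your intron-spanning primers address reagent contamination and genomic DNA, but they cannot tell you which cell made a real transcript. That takes us back to the isolation.

Removing the aorta and atria leaves the endocardium and the whole capillary bed, so endothelial cells are at least as numerous as fibroblasts in your starting tissue. The change at 4–5 hours removes most myocytes and debris, but allows time for endothelial cells and capillary fragments to attach. You then harvest without sorting or passaging.

Could the fibroblasts simply outgrow them? DMEM without endothelial supplements favours fibroblasts, and the dish may well look pure. However, 20% serum and fibroblast-derived growth factors should keep some endothelial cells alive until first confluence. As a rough illustration, just 0.1% contamination in a reaction representing 5,000 cells supplies five cells' worth of an abundant endothelial message, which 40 cycles should readily detect. A reliably blank lane would require far greater purity, whereas I would roughly expect contamination in the percent range.

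Your untreated lanes will therefore most likely show a correctly sized VE-cadherin band from all four hearts, with clean negative controls, even though the fibroblasts never transcribe the gene. Treated lanes will probably be positive too, so presence or absence cannot reveal induction. I would deplete CD31-positive cells and use quantitative PCR, tracking Pecam1 in the starting cultures. Because sunitinib inhibits VEGF receptors and could change the surviving endothelial fraction, confirm any induction in individual cells by co-staining VE-cadherin with a fibroblast marker such as PDGFRα.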